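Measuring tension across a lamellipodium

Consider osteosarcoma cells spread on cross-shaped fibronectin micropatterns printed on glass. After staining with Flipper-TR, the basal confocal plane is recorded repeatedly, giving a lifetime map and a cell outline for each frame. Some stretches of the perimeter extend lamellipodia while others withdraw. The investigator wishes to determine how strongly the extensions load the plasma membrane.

The customary measure is the lifetime of an edge band minus that of the interior, but this mixes tension with an effect of adhesion. Basal membrane on glass reads some 0.25 ns below unattached membrane. The optical section includes unattached membrane at the perimeter, which best accounts for a high-lifetime rim that fades within 1–2 µm and persists without actin dynamics. Even a withdrawing edge therefore scores as tense.

The two contributions are separated by their reach and their dependence on actin. Group sectors by velocity, with thresholds of ±0.2 µm/min, and average lifetime at each distance d from the outline, covering at least 10 µm. Do the same for cells on identical patterns treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Then calculate:

Δτ(d) = τ_untreated(d) − τ_arrested(d)

Compare slopes and absolute lifetimes beyond the point where the arrested curve flattens. Protrusive tension appears as an extended, approximately linear fall, while retraction gives a low plateau. Conversion to tension units requires calibration in the same cell type.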